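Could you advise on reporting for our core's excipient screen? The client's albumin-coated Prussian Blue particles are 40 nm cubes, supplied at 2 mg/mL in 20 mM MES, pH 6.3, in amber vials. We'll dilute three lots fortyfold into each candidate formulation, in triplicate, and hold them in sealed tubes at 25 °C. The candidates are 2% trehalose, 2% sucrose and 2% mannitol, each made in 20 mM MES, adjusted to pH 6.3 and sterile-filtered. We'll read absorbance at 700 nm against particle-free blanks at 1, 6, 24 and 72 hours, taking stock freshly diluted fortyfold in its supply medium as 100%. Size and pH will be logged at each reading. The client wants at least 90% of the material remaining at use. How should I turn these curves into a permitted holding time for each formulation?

Your curves can support a holding time directly, provided absorbance tracks intact, dispersed particles, and here it probably will. A fortyfold dilution gives 50 µg/mL, which I would expect to read roughly 1 to 2 over a centimetre and less in a plate. A 10% loss should be well above reading noise.

Prussian Blue is vulnerable to hydroxide, but all your candidates match the supply medium at pH 6.3, and 20 mM MES is near its best buffering range and far exceeds the few tenths of a millimolar of iron present. Rapid loss on dilution, including in your fresh reference, is therefore unlikely. The excipients are abundant, at about 60 to 110 mM, but none is a reducing sugar or a strong iron chelator at this pH, so bleaching is also a small risk. At 2%, they change the refractive index by only about 0.003, too little to distort the comparison.

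Single 40 nm particles should settle less than a millimetre in 72 hours. Aggregates could settle faster or add scattering if dilution loosens the albumin coat, but your size readings would reveal that. The main limit is statistical. With three lots and a between-lot standard deviation of, say, two percentage points, the one-sided 95% confidence bound lies about 3.4 points below the mean. Four time points also say little about curve shape, so a crossing interpolated between 24 and 72 hours would be weakly supported.

Run the screen as planned, average the triplicates within each lot, and report the latest tested time at which the lower 95% bound across lots is at least 90%, with all earlier readings passing and size and pH steady. A formulation that fails at one hour has no supported holding time, while one that passes throughout is permitted 72 hours in sealed tubes at 25 °C.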